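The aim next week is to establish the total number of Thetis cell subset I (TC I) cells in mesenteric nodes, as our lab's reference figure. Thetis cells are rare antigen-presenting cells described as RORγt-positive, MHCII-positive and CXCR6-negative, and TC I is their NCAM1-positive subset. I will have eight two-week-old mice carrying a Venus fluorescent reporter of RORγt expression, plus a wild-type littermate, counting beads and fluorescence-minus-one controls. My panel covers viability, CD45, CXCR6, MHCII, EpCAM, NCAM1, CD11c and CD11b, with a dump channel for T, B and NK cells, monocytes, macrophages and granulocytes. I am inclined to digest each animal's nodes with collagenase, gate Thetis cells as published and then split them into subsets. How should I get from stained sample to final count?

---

A total has to include every TC I cell, so where might some drop out? Collagenase should release these cells better than mashing would, and although contaminating proteases can trim surface proteins, an ordinary mild digest should leave usable staining. Could the dump channel take them? NCAM1 marks human NK cells, but mouse NK cells are normally excluded with NK1.1, so sharing that antigen is no reason to expect a loss.

What about the Venus gate? The published order requires a cell to be reporter-positive before NCAM1 is considered. Venus reflects current or recent RORγt expression, however, and is not a permanent lineage mark. If a cell turns the gene down, its fluorescence decays while its other features can persist. TC I resembles the Aire-expressing cells of lymph nodes, which can lose RORγt as they mature. Dim or negative members would then be discarded among ordinary MHCII-positive cells. The wild-type littermate only locates background, and eight mice would all repeat the same undercount.

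If I relax that gate, what comes in? Mostly dendritic cells, since CD45 removes NCAM1-positive stroma and nerve, the dump removes B cells, and CXCR6 removes most ILC3s. Conventional dendritic cells generally lack strong NCAM1, so a distinct bright cluster should be separable. Its Venus-positive members provide an internal template for EpCAM, CD11c and CD11b, although resemblance alone cannot prove identity.

I think an undercount from gating on Venus first is more likely than not, though its size is uncertain. I would gate live, single, CD45-positive, dump-negative, CXCR6-negative, MHCII-positive cells, identify TC I by NCAM1 and that surface profile, and only then read Venus. Multiply events by beads added over beads acquired, and divide by the fraction of each animal's sample stained. Report the total with its Venus-positive and Venus-negative parts shown separately, and confirm the negative cells by Aire staining in a spare aliquot before adopting the reference figure.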